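Slices of mature brain organoids are plated on coated glass so that they will attach and send out processes. I read that fresh slices do this, while slices left floating for a few days can fail on the same coating. Possibly the cut surface heals into something less sticky.

Then I read about B16F10 melanoma cells, which are injected into mice to grow predictable tumours. After crowding in culture they turn black and give smaller or fewer tumours, though they pass a viability stain. They have probably shifted toward a slower-growing state.

In both, I could standardise the final step perfectly and still be measuring the effects of the days before it.

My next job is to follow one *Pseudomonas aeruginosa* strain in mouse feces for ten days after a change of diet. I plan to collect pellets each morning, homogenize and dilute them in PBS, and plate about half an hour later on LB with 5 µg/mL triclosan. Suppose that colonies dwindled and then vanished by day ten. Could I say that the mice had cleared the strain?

I also have an interval that looks like mere handling, and cells may leave it altered. My tubes of buffer match the floating or crowding, and forming a colony under selection matches attaching or forming a tumour. Failure needn't mean absence, so I could declare clearance too early.

The analogy can't supply the particulars, and the mechanism is unknown. About 30 minutes in PBS can make viable *P. aeruginosa* plate poorly on LB-triclosan. The loss depends on strain and apparently on density, so I can't assume that it stays constant as numbers fall. I'll keep PBS but use Vogel–Bonner minimal agar without triclosan, plate several dilutions, and check uninoculated pellets for background. Even then, I'll report empty plates as below my detection limit.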